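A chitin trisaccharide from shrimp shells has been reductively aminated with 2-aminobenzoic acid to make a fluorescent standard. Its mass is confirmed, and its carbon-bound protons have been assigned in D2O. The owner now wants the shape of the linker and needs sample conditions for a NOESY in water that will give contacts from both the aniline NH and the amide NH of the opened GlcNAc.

An NH gives useful NOEs only if it exchanges slowly with water. Exchange at rate k drains magnetization and adds about k/π hertz to the linewidth.

The aniline NH probably exchanges through protonation even in mild base, so its rate is kA × 10^(−pH). The amide's base-catalyzed rate is kB × 10^(pH − pKw). One falls as the other rises, so the faster rate is smallest where they meet:

pH = [pKw + log10(kA/kB)]/2.

Generic constants suggest pH 7.5 to 8, with the amide lost above 9. However, a tenfold error in each can move the crossing by a whole unit, and this kind of amide can tolerate more base than predicted.

Take pH 9.4 as the leading candidate. That value rests on one labeled hyaluronan sugar, so check it for chitin. In 95% H2O and 5% D2O, record 1D spectra from pH 6 to about 10 at the NOESY temperature, spacing them closely above 8.5. Choose the pH where the weaker linker NH is best. Then compare proton and carbon shifts there and at pH 6. Agreement supports using the structure near neutrality, while substantial differences may restrict it to alkaline solution.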